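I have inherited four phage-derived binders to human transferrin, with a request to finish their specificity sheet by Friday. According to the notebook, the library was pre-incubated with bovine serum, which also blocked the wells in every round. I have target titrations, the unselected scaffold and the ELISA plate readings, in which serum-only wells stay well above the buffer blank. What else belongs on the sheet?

These clones are whatever stayed in a well containing both target and serum proteins, and then amplified. Bovine serum contains its own transferrin, so a relative of my target was present throughout. I am tempted to assume that pre-incubation removed its binders, but depletion can fail, and those serum-only readings could reflect survivors. I don't know how often that happens, so I need a measurement.

Purified bovine transferrin therefore goes first. I will titrate each clone against both transferrins, starting with twofold steps from about 0.08 to 10 µM and going lower if responses saturate. With orientation and fitting model held constant, I will report Kd(bovine)/Kd(human). A value near one means that the clone cannot tell them apart.

I will also test bovine albumin at the top concentration and run the parent scaffold against everything. Albumin alone could pass a fully cross-reactive clone. If bovine transferrin binds while those controls stay negative, I will suspect a shared epitope. If albumin binds too, I will suspect stickiness.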